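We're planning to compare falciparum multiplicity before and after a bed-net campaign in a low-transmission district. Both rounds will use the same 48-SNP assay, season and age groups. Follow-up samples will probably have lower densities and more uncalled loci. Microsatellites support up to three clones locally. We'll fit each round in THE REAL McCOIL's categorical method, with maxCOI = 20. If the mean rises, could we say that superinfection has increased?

Seasonal differences would be most reviewers' first objection, but your rounds are matched for season.

My concern is a very permissive limit applied to datasets of unequal completeness. The less the observations constrain a fit, the more its settings can matter, so identical settings needn't produce identical errors.

Your follow-up round has the weaker observations. It could be inflated more than baseline, making the nets look ineffective.

So you couldn't say that yet. With maxCOI far above the local range, even single-clone samples with no heterozygous calls can score in the teens, notably those with many missing or minor-allele calls. The evidence is simulated, and poorly fitted allele frequencies are only a possible explanation.

Fit both rounds with maxCOI = 3 and M0 = 2, then repeat with higher caps and different starts. Identify which samples drive any rise. Discount homozygous ones that jump, and lift the cap if those reaching three are heterozygous enough to warrant it. A real increase should bring more heterozygous calls with it.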